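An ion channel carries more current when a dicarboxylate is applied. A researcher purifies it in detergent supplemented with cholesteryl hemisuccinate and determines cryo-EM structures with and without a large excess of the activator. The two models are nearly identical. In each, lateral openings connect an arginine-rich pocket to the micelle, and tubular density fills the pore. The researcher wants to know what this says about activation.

Question 1. Do the matching structures show that voltage is the missing ingredient?

They do not, because both samples carry a possible competitor. The sterol of cholesteryl hemisuccinate (CHS) can sit in the openings while its succinate engages the arginines, apparently stabilizing a lipid-plugged pore. CHS is locally concentrated in the micelle, so abundant activator may fail to displace it.

Question 2. Which experiment should come next?

The researcher should exclude CHS from solubilization onward, preserve the other conditions, and again collect data with and without activator. Both datasets need equally thorough classification on the pore and openings, with no imposed symmetry. Lipid occupancy and side chains are the features to compare, because unplugging can leave the backbone almost unchanged.

Question 3. How should the outcome be read?

Unplugged classes enriched by activator would support a ligand effect that CHS had masked. Equal unplugging in both samples would point to CHS removal itself. No change would justify bilayer and voltage experiments. These controls matter because the idea derives from only one channel.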